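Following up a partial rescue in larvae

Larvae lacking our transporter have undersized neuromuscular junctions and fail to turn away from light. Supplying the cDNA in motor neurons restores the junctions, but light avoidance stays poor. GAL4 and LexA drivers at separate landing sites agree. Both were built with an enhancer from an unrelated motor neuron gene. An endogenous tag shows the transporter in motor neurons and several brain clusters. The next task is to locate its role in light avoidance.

Treat missing cells as the leading explanation. Agreement between drivers can mislead when both carry an enhancer fragment from the gene being rescued, because that fragment may itself disrupt one phenotype. These drivers take their enhancer from another locus, so that concern does not apply and ordinary mapping can proceed.

1. Express the cDNA in all neurons of the mutant. Restored avoidance shows that this transgene can support the behavior.

2. Repeat with sparse drivers for each tagged brain cluster, because these cells normally make the transporter and lie outside the motor neuron pattern.

3. Include the routine driver-only and effector-only controls in a matched background, so that insertion effects and leaky expression are visible.

4. Knock the transporter down in any cluster that rescues. Loss of avoidance shows that expression there is needed as well as sufficient.

5. Score junctions and behavior separately, since they may depend on different cells.

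6. If broad expression fails, examine timing, dose, isoform, non-neuronal cells and background mutations, because narrower neuronal drivers are unlikely to help.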